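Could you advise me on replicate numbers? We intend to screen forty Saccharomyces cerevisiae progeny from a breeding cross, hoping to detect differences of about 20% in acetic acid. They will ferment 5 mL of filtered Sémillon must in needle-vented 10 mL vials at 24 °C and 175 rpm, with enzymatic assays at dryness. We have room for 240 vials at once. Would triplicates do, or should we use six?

The number depends on the scatter, and your design may be creating some by agitating very small cultures in vented vessels. Motion promotes gas exchange, which need not be equal in every vessel. Where metabolism responds to the gas, you end up spending replicates to average out noise from the apparatus.

At 175 rpm, probably because of oxygen uptake, the coefficient of variation for acetic acid can exceed 25%. At that level even six replicates would often miss a 20% difference, and you would overlook useful progeny. Shaking this fill also tends to lower acetic acid, a shift that replication cannot remove. Cutting to 3 mL can reverse it, taking acetic acid and acetaldehyde well out of the range of wine.

Settle the incubation before the count. Keep your 5 mL but plan on no shaking, as that combination gives the closest replicates among those tested. Other labs don't uniformly agree, so spend 48 vials checking it: four strains, six replicates, shaken and static. Confirm that sugar is below 1.5 g/L, and average the within-strain coefficients of variation for each condition. Then take the tighter condition, which should be the static one, and use its acetic acid variance in your power calculation.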